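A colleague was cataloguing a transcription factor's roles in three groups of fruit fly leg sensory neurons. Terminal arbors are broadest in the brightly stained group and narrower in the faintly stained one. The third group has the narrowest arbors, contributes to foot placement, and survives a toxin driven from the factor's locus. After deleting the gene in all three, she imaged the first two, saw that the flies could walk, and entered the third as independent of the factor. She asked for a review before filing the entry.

The third entry is unsupported, because neither observation tests independence. Ablation reduces a continuous expression level to life or death, and a surviving neuron may contain a small but necessary amount of factor. Likewise, a fly can walk while placing its feet badly.

The priority is fluorescent in situ hybridization in independently marked third-group cells. Subtract background from each cell's mean intensity and use deleted tissue to establish specificity. If transcript is present, the ordering of the groups predicts that deletion will narrow these arbors further, even though they are already the narrowest.

She should then trace them in the same leg and segment across genotypes, confirm their identity, and count them to check for loss. Video measurements of footfall scatter should replace the walking check.

This pattern has thin support, drawn from mouse retina, so a pilot must establish whether it holds in flies. Sensitive assays showing no expression would remove the prediction. Assigning any defect to gene loss in these particular neurons requires deleting it there alone.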